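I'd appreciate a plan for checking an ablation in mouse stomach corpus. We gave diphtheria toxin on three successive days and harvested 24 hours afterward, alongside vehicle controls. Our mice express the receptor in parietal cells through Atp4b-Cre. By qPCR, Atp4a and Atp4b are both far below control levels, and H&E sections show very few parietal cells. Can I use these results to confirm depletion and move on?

Go ahead with the qPCR and histology you have. A transcript becomes a poor guide to ablation when surviving cells turn it up in response to the injury. That can happen in the Lgr5-DTR corpus after three daily doses, where Lgr5 may stay at control levels despite near-total chief cell loss, probably through increased niche signaling. Those experiments need counts of cells stained for gastric intrinsic factor. Laboratories report mixed results on that effect, so compare the two readouts yourself if you ever use that line.

Your target is the parietal cell, and your transcripts encode its proton pump. They mark the differentiated cell and are not Wnt-driven genes that its neighbors switch on after damage. Both have fallen, and the sections independently show that the cells are missing.

Normalize to reference genes that are stable across your groups, calculate 2^−ΔΔCt against vehicle, and show each mouse alongside histology from matched corpus regions. Report the values as relative expression supporting parietal cell depletion, then proceed with your planned analysis.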